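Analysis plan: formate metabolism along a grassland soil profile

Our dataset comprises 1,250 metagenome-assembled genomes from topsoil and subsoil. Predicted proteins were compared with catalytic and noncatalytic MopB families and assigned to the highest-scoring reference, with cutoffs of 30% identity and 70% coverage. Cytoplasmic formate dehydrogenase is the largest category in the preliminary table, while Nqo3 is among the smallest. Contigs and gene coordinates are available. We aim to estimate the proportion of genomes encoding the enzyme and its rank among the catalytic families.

No prevalence will be reported until the metal-ligating residue has been examined in every candidate. The complex I subunit Nqo3/NuoG shares its fold and N-terminal iron-sulfur domains with NAD-dependent formate dehydrogenases, and its lack of the ligand costs almost nothing in alignment score. It can therefore enter the catalytic category despite having references of its own. Many soil aerobes carry complex I, so the inflation could be substantial. Its size is not established and will be measured here.

1. We will repeat the search on the contigs and translate each matching gene in full. Selenocysteine positions will be preserved throughout, because automated annotation often ends the protein there.
2. All candidates, whatever their scores, will be aligned with characterized catalytic and cofactor-less proteins. A formate dehydrogenase of known structure will define the metal-ligand column, separately from the iron-sulfur cysteines. Inspecting only marginal matches would leave high-scoring NuoG in the count.
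3. Sequences with cysteine or selenocysteine in that column will be retained. Those that align well but lack the ligand will be excluded. Fragments and ambiguous alignments will be classed as unresolved.
4. Calls will be compared with tree placement and gene context. Flanking complex I genes will indicate NuoG, and formate dehydrogenase partner genes will support the enzyme. If complex I repeatedly appears without NuoG, we will suspect misassignment and expand the reference set.
5. Prevalence will be given as R/1,250 and (R + U)/1,250, where R counts genomes with a retained sequence and U counts further genomes with an unresolved one. We will also report excluded hits as a fraction of all candidates and rerank the families.

Interim tables will read "formate dehydrogenase-like or Nqo3-like homologs" and serve only as a ceiling on detected carriers. Retention will not be taken as proof of substrate, activity or direction. The filter will not be transferred to families that use serine or aspartate, or to AioA and IdrA, which need no protein ligand to the metal.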